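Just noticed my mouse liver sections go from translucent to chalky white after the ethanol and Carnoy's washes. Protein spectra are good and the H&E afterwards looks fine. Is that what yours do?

That is the normal appearance of liver after ethanol and Carnoy's. The washes remove water and lipids and precipitate the proteins, leaving a porous layer that scatters light once dry. With good protein spectra and a sound H&E, there is nothing to fix, so carry on with the same protocol.

The whiteness can differ between animals or across a section, particularly with thickness and fat content, and it is not a useful measure of how well the wash worked. It also makes the tissue easy to see, so this is a good moment to take your registration scan, with fiducial marks already on the slide.

A few habits will keep the results consistent:

- Make the Carnoy's fresh, typically 6:3:1 ethanol, chloroform and acetic acid, and use it in glass in the hood.
- Keep wash times the same and change the baths regularly, because liver sheds a lot of lipid into them.
- Let the sections dry fully, about 10 to 15 minutes in a desiccator, before applying matrix.

If you later want lipids or small metabolites from the same livers, set aside adjacent unwashed sections now, since these washes remove most of them.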